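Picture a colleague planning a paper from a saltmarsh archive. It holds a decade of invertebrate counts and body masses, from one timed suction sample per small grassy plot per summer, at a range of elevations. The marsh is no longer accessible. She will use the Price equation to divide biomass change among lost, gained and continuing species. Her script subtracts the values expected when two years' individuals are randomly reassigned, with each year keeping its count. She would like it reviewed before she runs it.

Reassigning individuals between years is the usual test of relative abundances, but as a noise correction it understates decline. Were every species to drop by a quarter, her randomised data would drop equally, and subtraction would erase the loss. I recommend anchoring the analysis on halves of one sample, whose losses and gains cancel on average.

First, divide each sample of N animals. Take k from a Poisson distribution with mean N/2, rejecting draws that leave a half empty. Pick k individuals at random without replacement, and let the unpicked ones form the second half.

Second, run the Price partition between the halves and call it lag zero. The biomass of species confined to the first counts negatively as loss, that of species confined to the second counts as gain, and the balance goes to continuing species. Multiply the numbers lost and gained by their own community's average biomass per species to get richness terms, keeping the signs. The residues are identity terms.

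Third, carry those exact halves into the comparisons between years, stating biomass per half-sample. Begin from each of the five earliest summers, and discard lags with fewer than two year pairs.

Fourth, take sign(x)√|x| of every component and fit lag, elevation and their interaction, with zero among the lags. Plot, initial year and comparison year enter as random effects.

Fifth, do this for 1,000 random subsets that never reuse a plot-year, quoting the median estimate with its 2.5th and 97.5th percentiles.

Finally, chart the baseline and sample coverage by year, as each can sink with smaller catches, and fit the models again without lag zero. Any noise from clumping or sampling day is absent from halves and could pass for turnover. Since she cannot return for replicates, she should build the paper on the trends that remain when lag zero is left out.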